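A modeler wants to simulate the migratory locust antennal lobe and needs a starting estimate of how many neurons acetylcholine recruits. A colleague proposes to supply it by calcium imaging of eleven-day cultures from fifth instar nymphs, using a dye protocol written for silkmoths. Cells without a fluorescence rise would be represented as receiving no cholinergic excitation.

1. How could this distort the model?

It could understate excitation. Several familiar AM dyes give scant cytosolic signal in cultured migratory locust neurons, making responsive cells look silent.

2. Which loading should the colleague choose?

Cal-520 AM succeeds in these cells. After washing for 10 minutes in L15 with 10 mM HEPES, pH 7.3, add 8 µM dye for 90 minutes at 30 °C.

3. Which cells should inform the estimate?

Finish with 5 µM calcimycin in calcium-containing medium, and use only cells whose clear ionophore response confirms that their dye reports calcium.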